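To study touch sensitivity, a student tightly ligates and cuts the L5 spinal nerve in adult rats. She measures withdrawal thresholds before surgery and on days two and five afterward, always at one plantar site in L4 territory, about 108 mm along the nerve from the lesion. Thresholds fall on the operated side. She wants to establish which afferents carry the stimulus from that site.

A touch can enter the cord only through axons that have endings in the stimulated tissue. Transection disconnects the L5 endings, leaving those of the spared nerves. That reasoning becomes unsafe from about three weeks, because L5 axons can grow around the ligature, rejoin the sciatic nerve and return to the paw.

Whether they could contribute here follows from distance and speed. Taking 4 mm per day as an upper growth rate, the earliest arrival in days is approximately the distance in millimeters divided by four. For this site, 108 divided by 4 gives 27 days. Her last measurement was on day five, when even axons that started growing immediately could have covered only 20 mm. They would still be nearly 90 mm short. Tracers can reveal a connection somewhat sooner than this estimate, at around three weeks, but that is also long after her testing ended.

The usual interpretation therefore holds. She should compare each rat's thresholds with its baseline and attribute transmission from the paw to spared afferents. No tracing or second transection is needed.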